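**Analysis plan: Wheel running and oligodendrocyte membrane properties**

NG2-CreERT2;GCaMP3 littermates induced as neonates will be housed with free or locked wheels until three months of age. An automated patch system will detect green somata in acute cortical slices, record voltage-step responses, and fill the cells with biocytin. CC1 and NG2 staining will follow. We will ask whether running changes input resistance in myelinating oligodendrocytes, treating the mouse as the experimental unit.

The natural first move is to pool all linear, CC1+/NG2− cells as myelinating. However, differentiating cells share this profile, and the detector will favor them because GCaMP3 signal declines with maturation. Adult age offers no protection.

We will therefore classify these cells by default as fluorescence-selected, differentiating (putatively premyelinating) oligodendrocytes. Reclassification will require a filled process joining a sheath positive for myelin basic protein (MBP), traced through individual confocal planes about 0.3 µm apart. Staining will use 1% Triton and four nights in primary antibody. Negatives will count only where surrounding myelin is labeled at matching depth.

Housing groups will be compared within each stage. If confirmed myelinating cells are scarce, we will report that the original question remains unanswered and pursue it with a reporter validated in mature cells.

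Because the extent of dimming is uncertain, we will also examine fixed sections from both groups with anti-GFP. Myelinating cells revealed only by amplification would suggest that the detector missed them.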